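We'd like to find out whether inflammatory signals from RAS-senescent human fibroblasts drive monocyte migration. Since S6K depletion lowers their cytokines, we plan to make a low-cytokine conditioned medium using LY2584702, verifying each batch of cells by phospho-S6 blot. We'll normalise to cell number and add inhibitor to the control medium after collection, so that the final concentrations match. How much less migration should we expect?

Drug carryover is the obvious objection, and matching the final concentrations answers it. The weaker link is that you're using a treatment to create a condition, then verifying something other than that condition. The evidence that it can be created also comes from a different treatment. An inhibited protein isn't necessarily equivalent to an absent one, and one of its outputs can vanish while another carries on.

Your blot could therefore pass cells that remain nearly as inflammatory as the controls. If the monocytes moved equally well towards both media, you might dismiss signals that you had never removed.

In these fibroblasts, LY2584702 suppresses phospho-S6 but produces only a slight drop in IL1A and IL1B transcripts. Conversely, knockdown of S6K1 or S6K2 alone lowers cytokines with hardly any loss of phospho-S6. The reason hasn't been established. I can't turn that into a migration figure, but I'd expect much less cytokine suppression than depletion gives, and be ready for no detectable change in your assay.

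Before collecting medium in bulk, split pilot inductions among 2 µM LY2584702, 25 nM Torin1, combined S6K1/2 knockdown and their matched controls, refreshing the drugs every two days. Measure both transcripts in the cells, and the secreted cytokines you care about in the medium. Choose the treatment, and accept each batch, on those measurements.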